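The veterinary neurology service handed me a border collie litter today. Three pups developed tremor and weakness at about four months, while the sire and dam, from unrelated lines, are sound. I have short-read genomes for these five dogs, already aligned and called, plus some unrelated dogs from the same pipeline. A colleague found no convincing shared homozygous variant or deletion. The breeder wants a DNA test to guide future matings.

Two different broken copies of one gene would fit. My first impulse is to ask for one variant from the sire and another from the dam, but then a single missed call in either adult would delete the gene without warning. Slippage and ambiguous alignment make that likeliest around simple repeats.

So I'll let the pups define the list. Any gene qualifies if all three share two or more rare heterozygous coding or splice-region changes. The adults' genotypes come in afterward, to tell me phase and which pairs to look at first.

If a change turns up in three pups and neither parent, separate new mutations are hardly credible. I should think of an uncalled carrier, mosaicism or an artifact. I'll load all five alignments, however good the genotype scores, and compare depth, alternate reads, strands and adjacent indels. An adult whose reads look like the pups' probably passed it on. If unrelated dogs look the same, I'll suspect noise, and if coverage is poor, the pair stays. The breeder gets a test only after Sanger confirmation across the family.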